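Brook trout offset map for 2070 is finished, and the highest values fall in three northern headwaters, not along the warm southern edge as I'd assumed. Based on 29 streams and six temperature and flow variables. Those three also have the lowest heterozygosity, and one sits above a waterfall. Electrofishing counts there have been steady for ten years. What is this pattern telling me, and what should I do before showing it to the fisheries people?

I'd suspect genetic drift first. Small, isolated headwater populations lose heterozygosity and develop unusual allele frequencies, which a model can mistake for adaptation when those streams also sit at one end of a climate gradient. The waterfall fits that explanation. Treat the three rankings as provisional for now.

The second possibility is that the climate inputs drive the pattern. Offset measures how much genetic change the projected shift would require, so northern streams can score highest if they change most or cross a steep part of the fitted curve. That could be real, but projections based on air temperature often overstate warming in groundwater-fed streams.

The quickest test is to refit without those three streams, singly and together, and then predict their offsets. If the values collapse, the result rests on those populations alone, although the test is inconclusive if their conditions fall outside the range of the other 26. Then correct for structure with LFMM or partial RDA, and compare candidate loci with random SNPs of similar frequency. Hotspots that fade after correction and appear equally with random SNPs give little evidence of adaptive mismatch.

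Next, see which variable contributes most at those sites and check it against any logger or gauge records. Also screen for full siblings and hatchery ancestry, since either can distort a sample from a short reach. Thin large families and rerun if needed. If you use LFMM and your variables are correlated but probably include the real drivers, also fit each separately and stack the effect sizes into one matrix for the geometric offset, since a joint fit on 29 streams can give noisy effects. Neither version is sure to be right, so treat disagreement as uncertainty.

Steady counts are reassuring about the present but cannot test a 2070 projection. Likewise, low offset doesn't make the southern streams safe, because a little warming could take them past the species' thermal limit.

I'd show the fisheries people offset, projected summer water temperature and heterozygosity side by side, marking which rankings survive the checks. The three headwaters merit temperature loggers and effective population size estimates either way, but I wouldn't recommend moving fish on this map alone.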